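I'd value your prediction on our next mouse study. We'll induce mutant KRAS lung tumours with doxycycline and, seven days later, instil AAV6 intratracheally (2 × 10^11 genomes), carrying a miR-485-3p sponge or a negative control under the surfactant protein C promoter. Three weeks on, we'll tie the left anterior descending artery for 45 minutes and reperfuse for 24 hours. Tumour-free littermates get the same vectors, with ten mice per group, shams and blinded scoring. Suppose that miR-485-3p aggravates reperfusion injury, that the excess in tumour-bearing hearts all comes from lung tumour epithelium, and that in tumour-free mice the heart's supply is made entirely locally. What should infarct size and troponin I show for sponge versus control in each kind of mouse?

I'll start with where the sponge acts. Airway delivery and the surfactant protein C promoter should put it in alveolar type II cells and the KRAS tumour cells that retain that identity. Binding miR-485-3p there should leave less available for export to the heart, without touching what the heart makes itself.

My first concern is that AAV6 transduces heart muscle well, so escaped vector might suppress the cardiac supply directly. For that to change an infarct, though, enough would have to leave the airway to reach a sizeable fraction of cardiomyocytes, and a lung-specific promoter would then have to drive abundant transcript in them. Sponges work by titration, so trace expression does little. With both barriers in place, I think meaningful cardiac knockdown is unlikely, and it would reveal itself as protection in the tumour-free mice.

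I also wonder whether enough of the tumour will carry the sponge, since transduction is incomplete and dividing cells dilute AAV genomes. But this is a substantial dose, given when lesions are small and accessible, and three weeks allows good expression. I'd expect dilution to make the rescue partial, without abolishing it.

So I predict that tumour-bearing mice given control vector will have the largest infarcts, as a fraction of area at risk, and the highest troponin I. The sponge should lower both towards tumour-free values, though probably not all the way. In tumour-free mice, sponge and control should give essentially the same infarct size and troponin I, because their cardiac miR-485-3p is made locally, beyond the sponge's reach. Shams should show no infarct and low troponin with either vector.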